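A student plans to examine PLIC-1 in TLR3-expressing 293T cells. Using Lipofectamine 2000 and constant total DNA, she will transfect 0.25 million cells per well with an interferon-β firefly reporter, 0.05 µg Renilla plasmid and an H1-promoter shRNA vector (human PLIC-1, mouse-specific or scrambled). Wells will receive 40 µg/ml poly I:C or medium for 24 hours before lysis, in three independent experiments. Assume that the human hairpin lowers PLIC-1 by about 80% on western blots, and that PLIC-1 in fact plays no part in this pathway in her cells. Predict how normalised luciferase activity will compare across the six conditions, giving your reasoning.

Poly I:C added to the medium reaches endosomal TLR3, which signals through Trif to IRF3 and NF-κB and activates the interferon-β promoter. Firefly activity should therefore rise relative to Renilla. If PLIC-1 plays no part, removing 80% of it cannot itself change that response, so any difference between hairpins would have to come from another source.

One candidate is the hairpin RNA, since some polymerase III transcripts can stimulate innate RNA sensors or silence unintended genes. To alter the prediction, the human hairpin would have to do this considerably more than both controls. All three share a promoter, general structure and DNA dose, and short hairpins expressed in the nucleus are usually poor interferon inducers compared with a strong poly I:C stimulus. A sequence-specific effect is possible, but nothing here makes it likely, and the unstimulated wells would reveal direct activation.

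Another candidate is the normalisation. Poly I:C for 24 hours could reduce Renilla expression through stress or translational inhibition, changing the apparent fold induction. That effect should be similar for all three vectors and would partly affect firefly too, so it should not create a difference between them. The raw Renilla counts will show whether it is appreciable.

The six conditions should fall into two groups. The three medium-only conditions should have similarly low normalised activity, and the three poly I:C conditions should be clearly and about equally elevated, probably by several-fold or more, although the size depends on the cells and TLR3 expression. The human PLIC-1 hairpin should match the mouse-specific and scrambled controls in both baseline and fold induction, within experimental variation, despite the successful knockdown on the western blot.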